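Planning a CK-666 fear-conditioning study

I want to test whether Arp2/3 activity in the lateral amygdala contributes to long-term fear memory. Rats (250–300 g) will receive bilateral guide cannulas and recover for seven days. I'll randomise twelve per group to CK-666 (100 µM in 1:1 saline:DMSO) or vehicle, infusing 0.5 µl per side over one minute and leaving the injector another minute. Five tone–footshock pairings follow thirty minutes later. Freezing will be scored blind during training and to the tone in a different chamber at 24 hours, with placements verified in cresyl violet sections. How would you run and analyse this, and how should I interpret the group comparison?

I first want to know whether enough drug is present. Each side receives 50 pmol. Spread through roughly 1–3 µl of tissue, that gives about 17–50 µM, against half-inhibitory concentrations of roughly 5–20 µM. Binding and clearance will lower this over thirty minutes, and CK-666 is reversible, so I would expect partial inhibition around training that fades during consolidation. That can reveal a contribution, but it limits what a negative result means.

Next I compare the infusion with its target. The lateral amygdala is only around a millimetre across, and 0.5 µl fills a sphere about that wide before any diffusion. Some drug will reach neighbouring nuclei, although at declining concentrations. This qualifies the anatomical claim without undermining the comparison. The 0.25 µl of DMSO may irritate tissue, but both groups receive it, and it would need to impair control learning substantially to obscure an effect.

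I also wonder whether drug present during training could blunt shock perception or learning itself. A deficit large enough to explain poor recall should usually appear in shock reactions or the freezing curve across five pairings. By 24 hours, residual drug should be negligible.

I would run this as planned, handling the rats beforehand, matching infusion timing and excluding misplaced cannulas or extensive damage blind to treatment. My primary measure would be each rat's mean tone freezing at 24 hours, compared by Welch's test with a confidence interval, with pre-tone freezing reported alongside. I would analyse training with a group-by-trial repeated-measures model. Twelve per group gives roughly 80% power for a difference of 1.2 standard deviations. Lower 24-hour freezing with comparable acquisition and baseline would support a role for Arp2/3 in and around the lateral amygdala in long-term memory formation. Claiming consolidation specifically would require intact short-term memory, while a null result would leave incomplete inhibition open.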